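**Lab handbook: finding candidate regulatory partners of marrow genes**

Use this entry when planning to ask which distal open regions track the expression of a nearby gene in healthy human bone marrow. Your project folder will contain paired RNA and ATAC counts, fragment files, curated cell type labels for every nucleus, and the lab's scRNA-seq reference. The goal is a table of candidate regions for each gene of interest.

1. Keep the supplied labels. Accessibility pooled by gene gives fewer broad-type errors than peaks when transferring RNA labels to healthy human marrow ATAC cells through a multiome bridge. Your nuclei are already annotated, so that choice doesn't arise.
2. Load the peak counts. Pooling would erase the separate regions you want to distinguish.
3. Correlate each nearby peak with the gene's expression, accounting for depth and cell type, since both can create misleading associations.
4. Report supported links as candidates, keeping the whole analysis at peak resolution.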